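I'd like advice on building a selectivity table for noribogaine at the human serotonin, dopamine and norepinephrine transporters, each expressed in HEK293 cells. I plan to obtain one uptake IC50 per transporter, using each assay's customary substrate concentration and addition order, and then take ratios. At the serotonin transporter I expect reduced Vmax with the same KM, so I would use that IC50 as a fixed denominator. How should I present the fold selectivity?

Check the denominator first, because it can move every ratio. Even with no visible KM change, noribogaine's serotonin uptake IC50 is around threefold lower at 10 µM serotonin than at 0.1 µM when the high level is included in preincubation. Similar behavior at the other two transporters hasn't been established, so test them alongside it.

Determine each KM, then titrate noribogaine at about one twentieth of KM and five times KM. At both levels, preincubate for 10 minutes with drug alone or with drug plus unlabeled substrate, and then measure initial tracer uptake against matched controls. That makes four curves per transporter. Use the same preincubations for saturation curves, and don't fill gaps with binding values.

Mark a fall in IC50 under both schedules as an uncompetitive component, and a fall confined to substrate preincubation as dependence on prior exposure. Calculate selectivity only between corresponding conditions. Give one figure per transporter pair if its four ratios agree closely, and otherwise publish all four with their conditions.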